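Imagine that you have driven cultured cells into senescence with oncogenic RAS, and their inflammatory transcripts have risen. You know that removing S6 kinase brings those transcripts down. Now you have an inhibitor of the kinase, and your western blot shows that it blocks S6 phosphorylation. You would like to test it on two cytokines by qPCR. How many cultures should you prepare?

Take your expected effect from the same drug acting on the same transcripts. If you have no numbers, assume something slight, say 20%, and accept that you may see nothing. That is a judgment, but it drives your whole design.

Why not trust the blot? Because knocking down either S6 kinase lowers cytokines with phospho-S6 nearly intact, whereas LY2584702 suppresses phospho-S6 and only nudges IL1A and IL1B. Expect far less than depletion or mTOR inhibition delivers.

Now turn your reduction r into cycles with δ = −log2(1 − r). Split pilot inductions between drug and vehicle, and find s, the standard deviation of the paired ΔCt differences. You need roughly 9.5(s/δ)² + 3 pairs for 80% power at two-sided α = 0.025 per gene. Notice the square! Moving from 50% to 20% multiplies that first term almost tenfold.

Include double knockdown and Torin1 as positive controls, and check that your inhibitor spares phospho-4EBP1 and growth arrest. Our knowledge here comes from one compound in one human fibroblast model, so pilot your own system.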